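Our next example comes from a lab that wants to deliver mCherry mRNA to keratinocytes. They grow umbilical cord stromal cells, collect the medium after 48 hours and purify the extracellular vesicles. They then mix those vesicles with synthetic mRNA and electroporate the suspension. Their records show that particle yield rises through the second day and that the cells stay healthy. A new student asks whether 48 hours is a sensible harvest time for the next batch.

To answer, ask when the message enters the vesicle. If you nanoelectroporate living cells with a plasmid, the cells do the loading, and they may do it only briefly. Vesicle mRNA can peak at roughly 8 hours and then fall while particles keep coming. In that setting, a long collection dilutes the well-loaded vesicles, and you would need early measurements of both cargo and particles.

Now look at what receives the pulse here. It is a suspension of purified vesicles. The producer cells are never porated and never contain the mCherry transcript. A vesicle released at hour 6 and one released at hour 40 both meet the cargo afterward, in the same tube. There is no early wave of loaded vesicles to catch.

So tell the student to keep the 48-hour harvest. Choose it on the ordinary grounds of particle yield, purity and cell viability. After loading, remove free RNA, measure protected copies per particle with an RNA-only electroporation control for aggregates, and check that the keratinocytes make mCherry.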